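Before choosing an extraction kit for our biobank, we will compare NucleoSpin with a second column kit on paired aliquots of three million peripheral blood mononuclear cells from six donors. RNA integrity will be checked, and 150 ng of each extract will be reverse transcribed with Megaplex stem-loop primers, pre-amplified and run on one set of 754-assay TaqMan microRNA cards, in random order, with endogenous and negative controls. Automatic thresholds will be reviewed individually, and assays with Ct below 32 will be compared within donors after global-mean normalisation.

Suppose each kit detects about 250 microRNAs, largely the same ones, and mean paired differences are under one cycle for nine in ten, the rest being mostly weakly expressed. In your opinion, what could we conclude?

The kits give broadly equivalent relative microRNA profiles from these cells, and either would suit the biobank for this purpose.

Each extract is run once, so could variation in reverse transcription, pre-amplification or PCR be misleading you? Such noise tends to pull paired readings apart, and with random run order it would not consistently cancel a real kit bias across six donors and hundreds of assays. The close agreement itself indicates that it is modest. The discrepancies lie mainly among weakly expressed targets, where low copy numbers make scatter expected.

Choose on yield, RNA integrity, cost and handling, then use that kit throughout.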